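A blood analyser's job is to sort white cells into types, and some do it by staining for myeloperoxidase. I note that isolating neutrophils makes them shed this enzyme, so some get booked as monocytes. The broader point is that a cell can lose its badge through stress and still be there.

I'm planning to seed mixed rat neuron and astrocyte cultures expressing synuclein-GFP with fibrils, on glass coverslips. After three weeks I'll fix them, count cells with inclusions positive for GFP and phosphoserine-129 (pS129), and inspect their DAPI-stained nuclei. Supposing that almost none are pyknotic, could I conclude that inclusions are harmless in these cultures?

My badge is pS129, and I'd inspect only cells wearing it. In seeded synuclein-GFP mice, a small subset of inclusions lacks it and often accompanies pyknosis. No one knows why, so I can't assume shedding, or that rat cultures behave alike. But I should suspect that my harmless-looking result had excluded the casualties.

To find out, I'll mark inclusions by compact or flame-shaped GFP with pS129 hidden, taking thresholds from unseeded coverslips. Then I'll score nuclei and pS129 independently. An excess of pyknosis among negatives would confirm the undercount. I'll also label sister coverslips for GFAP and NeuN and give separate rates, since in mice astrocytes can hold most late inclusions and long outlive affected neurons.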